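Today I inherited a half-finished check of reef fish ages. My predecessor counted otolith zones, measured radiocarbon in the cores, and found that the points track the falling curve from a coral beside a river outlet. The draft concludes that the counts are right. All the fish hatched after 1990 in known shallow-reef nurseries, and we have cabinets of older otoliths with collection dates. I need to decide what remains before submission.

The conclusion depends on that coral sharing a level with our fish, and nobody has measured this. I am tempted to argue that freshwater must lower the coral's values, but a river-mouth colony can also lie above regional otoliths. If this one does, the pleasing agreement means we have missed years.

The cabinets can settle it. I will choose 25 to 30 adult otoliths covering several sites and thirty years, and remove about 0.2 mm from the edge along the ridges beside the sulcus. Dating that material to the middle of its formation gives me a local regression and 95% prediction intervals without relying on our counts.

Over the shared years, I will check whether the slopes agree and subtract the local level from the coral's. That difference, divided by the size of the annual decline, is roughly how much too young our ages are. A negative answer means they are too old.

Then I will find which age shift, from −3 to +3 years, minimises squared core residuals around my line. I will keep the conclusion if zero wins, and mention any near tie.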